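In cryo-EM with CHAPS, lipid and EGTA, the pig ryanodine receptor mutant RyR1 R615C is mostly open without any agonist, while identically prepared wild type is closed. Both barely open in resting bilayers. If you plan from resting recordings, you can end up without a closed mutant structure and mistake gating movements for effects of the mutation.

A likely explanation is that CHAPS/lipid tips the sensitized channel open. Losing the membrane, or blotting and freezing, could instead be responsible, so changing detergent might not help.

Expecting mostly closed channels remains right for wild type in this preparation without calmodulin or other activators. Bilayer recordings of the purified channels can also be read as usual. With 2 mM ATP and 40 nM free calcium, R615C opens much more than wild type in bilayers, matching their order on grids. Such mild stimulation is one way to expose sensitization, though it is not established as a forecast of the dominant class.

For homozygous pig R615C in this preparation, plan for an open majority. For other mutants, heterozygous channels, other isoforms or other preparations, first classify small, matched, agonist-free datasets of mutant and wild type. Assign states from the inner helices and gate width, and compare them with resting activity in membranes. If both are closed as expected, collect the closed structures. If either is unexpectedly open, try a modulator or another detergent, one change at a time.

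One way to obtain both states of R615C and wild type is to use 20–125 μM calcium-free calmodulin with 4 μM receptor on holey carbon, followed by fine-sampling classification. The support, concentration or classification may account for some of the benefit. Calcium-free calmodulin promotes wild-type opening and removes the mutant's original intermediate cytosolic conformation, so keep calmodulin-free datasets too. With calmodulin, expect roughly two thirds of mutant particles and a quarter of wild-type particles to be open. Once a pilot detects the rarer state, estimate the micrographs needed as N/(p × f), where N is the particles required, p is usable particles per micrograph, and f is that state's fraction.

Compare closed with closed and open with open to separate mutation effects from gating. With calmodulin bound, R615C differs most from wild type in the closed state, so that minority class is worth collecting.

Above all, never report particle fractions as physiological open probabilities. Prepare wild type with identical detergent, buffer, concentration, grid support and processing, and interpret the mutant's fractions only against that control.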